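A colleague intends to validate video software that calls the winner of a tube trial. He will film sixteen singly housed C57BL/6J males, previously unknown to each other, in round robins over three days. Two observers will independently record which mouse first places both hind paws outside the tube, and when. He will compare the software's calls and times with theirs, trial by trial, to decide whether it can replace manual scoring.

The plan suits its purpose. These animals would need more attention if their wins were to become dominance labels, because unfamiliar, singly housed males of this strain have unstable ranks over about a week of tube-only testing. That finding rests on limited evidence and is not uniform across labs, so a study of rank should check its own groups for an order that lasts at least four round robins.

His comparison, though, is between two readings of the same trial. Whichever mouse backs out, and for whatever reason, the software either identifies it correctly or does not. A reversed outcome the next day is just another valid test clip, so there is no need to establish a hierarchy first.

He should keep the observers blind to the software's output, resolve their disagreements from the video, and evaluate clips that were not used for tuning. He should then report the proportion of matching calls and the timing errors, alongside agreement between the observers. The three days of filming can go ahead as planned.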